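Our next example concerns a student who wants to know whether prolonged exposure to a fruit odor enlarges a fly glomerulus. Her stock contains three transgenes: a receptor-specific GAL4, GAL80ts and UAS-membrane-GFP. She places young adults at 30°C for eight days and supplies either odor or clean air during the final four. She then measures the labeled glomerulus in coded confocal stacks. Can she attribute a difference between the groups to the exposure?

To answer, ask what appears in these neurons once GAL80ts stops repressing GAL4. In some experiments with almost the same timetable, the answer is tetanus toxin light chain. That protein can damage axons, with young adults and high expression carrying the greatest risk. There, you would let the flies mature in the cold and keep induction mild and brief, so that injury did not distort the outline of the glomerulus.

Now read her genotype again. The only thing she induces is the fluorescent label. With no toxin present, the reason for that precaution is gone, and full induction gives her the bright boundary she needs for tracing. Warmth can affect a fly's physiology, of course, but both groups spent the same time at the same temperature.

So she proceeds in the ordinary way. She takes one volume per animal, expresses it relative to the median of the clean-air group, and estimates the difference with a confidence interval. Provided the groups were otherwise handled alike, she can read a reliable increase as odor-induced enlargement under these conditions.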